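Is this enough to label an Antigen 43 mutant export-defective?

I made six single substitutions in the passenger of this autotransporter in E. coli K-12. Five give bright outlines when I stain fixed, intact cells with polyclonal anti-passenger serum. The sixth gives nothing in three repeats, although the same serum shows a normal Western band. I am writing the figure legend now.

No. Write "not detected by this antibody". One substitution can apparently reshape an exported passenger enough to hide its epitopes, even from a polyclonal, while denatured protein still blots normally.

Treat intact, unfixed cells with proteinase K (20 µg/mL, 10^9 cells/mL, 37°C), long enough to remove wild-type passenger while sparing a protease-sensitive periplasmic control. Stop digestion and blot beside untreated cells. A lost band indicates export. Call export defective only if the passenger resists digestion until permeabilization, is not released, and shows no surface staining through an added tag.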